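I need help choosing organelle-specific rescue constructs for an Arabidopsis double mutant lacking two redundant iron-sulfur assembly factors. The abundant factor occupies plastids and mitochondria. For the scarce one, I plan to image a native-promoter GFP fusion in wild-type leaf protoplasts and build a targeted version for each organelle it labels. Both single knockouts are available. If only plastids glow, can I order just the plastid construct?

That image could omit an organelle your rescue needs. Native-promoter BOLA1-GFP shows only in plastids in wild-type leaf protoplasts, yet also labels mitochondria without its paralog BOLA4. Your double mutant lacks the abundant factor too.

First image your native-promoter fusion in wild-type and abundant-factor knockout protoplasts, with matched settings exposed for stained mitochondria. Add a strong-promoter fusion in wild type. Record each location with its condition, since these tests show reach without establishing normal distribution. If either reveals mitochondria, order both the mitochondrial and plastid constructs.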